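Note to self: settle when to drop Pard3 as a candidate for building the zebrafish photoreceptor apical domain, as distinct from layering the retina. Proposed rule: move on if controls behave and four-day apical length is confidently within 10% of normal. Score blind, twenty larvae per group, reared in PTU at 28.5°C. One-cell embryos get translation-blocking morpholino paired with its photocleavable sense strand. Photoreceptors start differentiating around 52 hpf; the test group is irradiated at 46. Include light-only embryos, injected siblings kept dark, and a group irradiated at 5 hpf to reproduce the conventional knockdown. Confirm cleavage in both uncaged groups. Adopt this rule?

The irradiation that releases the morpholino can also damage a retina, but the light-only embryos would show that. The sense strand could leak active morpholino early, and injection could be toxic, both of which the dark siblings address. PTU can reduce eye size and disturb thyroid signaling, yet every group receives it, and by suppressing pigment it helps the light reach the retina. None of these is a strong reason to distrust the comparison.

The sense strand has another consequence, though. By protecting translation for 46 hours so that layering can proceed, it lets the retinal cells build a normal supply of Pard3. Releasing the morpholino stops new synthesis at best and removes none of that protein. Photoreceptors begin differentiating only six hours later, inheriting apical material from their progenitors, and as they stop dividing they also stop diluting it by division. Pard3 held in junctional complexes could last through much of apical domain construction. Its lifetime here is not given, so this is a risk, but normal length at four days is exactly what it would produce.

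The controls cannot exclude it. Confirming cleavage shows that the photochemistry worked, without showing that protein fell. The 5 hpf group has nearly two days and many divisions in which to lose Pard3 before photoreceptors appear, and it starts with morpholino less diluted by growth. It could give a strong phenotype while the late group retains ample protein. Blind scoring and twenty larvae would then yield a precise measurement of cells that never lacked Pard3.

Do not adopt the rule as written. Stain late-irradiated and dark siblings for apical Pard3 in the photoreceptor layer at about 52 hpf, 72 hpf and four days. If it is largely gone from the onset and stays low, a length within 10% of normal justifies moving on. If it persists, keep Pard3 as untested and use a method that removes existing protein, such as an inducible degron.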